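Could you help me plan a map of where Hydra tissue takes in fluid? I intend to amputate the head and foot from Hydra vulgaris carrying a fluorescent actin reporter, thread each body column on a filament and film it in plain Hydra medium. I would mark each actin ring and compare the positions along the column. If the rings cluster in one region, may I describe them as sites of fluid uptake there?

Yes, that reading is sound for your preparation. Rings become a doubtful guide when a drug-induced increase is taken to mean more uptake. In intact Hydra, gadolinium can add many cups without detectably adding vesicles labeled by a short pulse of pH-sensitive dextran. Your columns will be threaded and kept in plain medium, and in untreated threaded columns the cups engulf dextran as they close.

I would proceed in this way.

1. Thread all columns alike and note which end was nearest the head, so that positions are comparable.
2. Film each with the same frame interval and duration. Cups are frequent in this preparation, so take your expected counts from these columns.
3. Follow each ring across frames and mark it once, to avoid counting the same event twice.
4. Express its position as a fraction of column length, and divide regional counts by the area you could see.
5. Check whether the pattern recurs across columns.

Go ahead with the actin movies, and report the mapped rings as sites of fluid uptake.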